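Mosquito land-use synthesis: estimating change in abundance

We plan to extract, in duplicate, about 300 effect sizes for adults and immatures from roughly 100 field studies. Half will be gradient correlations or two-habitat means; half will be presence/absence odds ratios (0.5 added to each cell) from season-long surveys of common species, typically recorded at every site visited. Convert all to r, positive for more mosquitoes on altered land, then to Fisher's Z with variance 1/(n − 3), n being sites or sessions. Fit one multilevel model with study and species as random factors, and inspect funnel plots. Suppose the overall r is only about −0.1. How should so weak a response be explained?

Before reaching for an ecological explanation, consider what your presence/absence records can register. A common species surveyed all season will be recorded at every site even if land use cuts its numbers tenfold. With ten altered and ten unaltered sites, all occupied, adding 0.5 gives odds of 21 in each group, an odds ratio of 1 and an r of zero. With unequal groups, the ratio departs from 1 only because the numbers of sites differ. Neither value says anything about abundance.

The weighting makes this worse. Such tables would ordinarily have very large variances because of their empty cells, but 1/(n − 3) treats them as being as informative as counts from the same number of sites. They supply half your effects, so the dilution is substantial. If they average zero and carry about half the weight, an overall r of −0.1 implies roughly −0.2 in the abundance data. Study and species random effects will not remove that bias, and a funnel plot may still look symmetrical.

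Pooling adults with immatures, or species that gain with species that lose, could also mask responses. That needs opposing or very different effects, which is plausible across species, but nothing here establishes its size. The ceiling on presence, by contrast, follows directly from the surveys you describe.

I would therefore read −0.1 as probably diluted by a measure that cannot respond, and would not take it as evidence that mosquitoes are insensitive to land use. Estimate abundance change from the correlations and two-habitat means alone, recovering counts from the presence surveys where possible. Analyse occupancy separately with proper log odds ratio variances, omitting tables where every site is occupied. Expect the presence effects to cluster near zero and the abundance decline to be roughly twice the pooled estimate, then examine species and life stage within the abundance data.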